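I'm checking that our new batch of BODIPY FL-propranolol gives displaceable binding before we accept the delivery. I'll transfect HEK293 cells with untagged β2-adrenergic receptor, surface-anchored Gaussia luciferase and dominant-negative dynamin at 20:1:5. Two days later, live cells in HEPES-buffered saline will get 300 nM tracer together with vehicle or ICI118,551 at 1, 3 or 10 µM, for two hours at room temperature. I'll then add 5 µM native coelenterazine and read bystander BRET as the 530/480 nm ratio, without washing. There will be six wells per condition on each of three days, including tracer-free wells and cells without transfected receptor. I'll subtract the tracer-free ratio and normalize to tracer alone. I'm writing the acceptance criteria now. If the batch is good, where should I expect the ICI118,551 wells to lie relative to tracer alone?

ICI118,551 should clear most of the tracer from the receptor. Taking its affinity as about 1 nM and the tracer's as a few nanomolar, 1 µM would remove roughly nine tenths of receptor binding, and 10 µM nearly all of it. Adding the ligands together for two hours makes slow exchange a minor concern, while room temperature and dominant-negative dynamin should keep the receptors at the surface. Your three concentrations should therefore lie close together.

Where that plateau sits depends on what else the luciferase can excite. It is anchored to the membrane, so it transfers energy to any fluorophore within several nanometres, whether or not a receptor is holding it. Tracer free in solution is too dilute at 300 nM to contribute much, even without washing. But propranolol and BODIPY are both lipophilic, and their conjugate will partition into the very membrane that carries your donor. That concentrates it within transfer range, in a pool that a receptor antagonist cannot compete away. At a concentration that probably saturates the receptor, this pool can be a substantial part of the signal.

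Subtracting the tracer-free ratio removes the luciferase's own emission at 530 nm, but leaves the membrane contribution intact. If receptor binding and membrane partitioning contributed equally, perfect displacement would bring your normalized value only to 0.5. A criterion demanding something near zero would then reject a good batch. Your cells without transfected receptor, given tracer, should estimate this floor, since endogenous β2 receptors in HEK293 cells are sparse.

I would expect a partial drop to a nearly flat plateau well above zero, with perhaps half or more of the tracer-alone signal remaining. I am fairly confident of the shape, but much less of the height, which depends on receptor expression. Accept the batch if ICI118,551 lowers the signal on all three days and the higher doses level off near the value for cells without transfected receptor, without requiring a fixed percentage of displacement.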